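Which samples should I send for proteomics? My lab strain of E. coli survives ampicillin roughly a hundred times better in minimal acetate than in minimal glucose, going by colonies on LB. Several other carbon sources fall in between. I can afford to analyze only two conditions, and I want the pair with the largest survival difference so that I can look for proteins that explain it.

Verify that ranking before paying. Rich agar can kill wall-damaged survivors from fast cultures while sparing slow ones, so your hundredfold difference might really be severalfold.

Wash samples taken before and after treatment, and run at least three tenfold dilution series to extinction in each culture's own drug-free medium. When no more wells become cloudy, use a most probable number table and divide the final count by the initial one. Plate alongside for every carbon source. If the liquid-to-plate ratios differ, choose your pair from liquid counts, adding replicates to separate close candidates.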